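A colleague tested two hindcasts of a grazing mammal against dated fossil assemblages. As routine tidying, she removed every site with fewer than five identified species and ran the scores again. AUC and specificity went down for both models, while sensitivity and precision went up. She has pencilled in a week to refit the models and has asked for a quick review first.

Hold off refitting, and check whether the same model leads as the minimum rises from one species to five, with thresholds fixed and counts and prevalence reported. Filtering changes where the models are tested. Rich sites, even those lacking the animal, can lie mainly in predicted-suitable areas, so easy true negatives vanish along with missed presences. That would explain her results without either model having worsened. The pattern is not established everywhere, so she should confirm it by comparing the shares of rich and poor sites predicted suitable, separately for presences and absences.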